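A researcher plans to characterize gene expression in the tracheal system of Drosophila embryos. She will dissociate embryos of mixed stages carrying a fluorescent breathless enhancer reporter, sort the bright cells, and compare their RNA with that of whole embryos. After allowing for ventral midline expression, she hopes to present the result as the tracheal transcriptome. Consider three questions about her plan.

Question 1. Is allowing for the midline enough?

No. Cells sorted from stage 11–16 embryos on btl-enh-RFP-moe show only about twofold enrichment of trachealess, and RNA from additional tissues remains common. Possible sources include labelled amnioserosa, lateral ectoderm and endoderm, as well as carryover. Other btl labels or stages need checking too.

Question 2. How can she tell whether her sample is suitable?

She should perform a replicated trial sort, with nonfluorescent control embryos supplying cells to set the gate. She then compares sorted with unsorted cells by qPCR, using specific markers for trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm that are all readily detected beforehand. A suitable sample shows a large tracheal increase and near-total loss of the rest, apart from midline. Failure demonstrates impurity and leaves its cause open.

Question 3. What should follow a failure?

Her first option is a more exclusively tracheal label, whose advantage remains unproven, combined with tighter gating and removal of clumps. She should retest every revision and profile only one that passes, keeping her midline control.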